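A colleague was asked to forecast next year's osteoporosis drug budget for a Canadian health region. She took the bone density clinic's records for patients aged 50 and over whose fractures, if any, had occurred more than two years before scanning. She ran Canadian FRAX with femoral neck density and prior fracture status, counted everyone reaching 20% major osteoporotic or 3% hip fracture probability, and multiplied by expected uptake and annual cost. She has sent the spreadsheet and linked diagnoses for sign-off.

The site and number of old fractures still affect risk after bone density and a yes for prior fracture have been taken into account. FRAX runs low after clinical vertebral or multiple fractures, so this budget probably omits eligible patients whose scores sit just below the cutoffs.

She should use the diagnoses to count each patient's separate low-trauma clinical fractures, ignoring skull, neck, hand, ankle and foot injuries. Where there are at least two, major fracture probability is multiplied by 1.3, once only, and hip probability by 1.7. Where the sole fracture is a clinical vertebral one, only the 1.3 for major fracture applies. All other scores stand, including those after an isolated hip fracture.

She can then recount and recost. Patients with multiple fractures now qualify from raw scores of about 15.4% or 1.8%, so the number in those bands will drive much of the change.

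The factors lack external validation, and the hip factor is uncertain. She should show the original budget alongside and try hip factors from roughly 1.3 to 2.1.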